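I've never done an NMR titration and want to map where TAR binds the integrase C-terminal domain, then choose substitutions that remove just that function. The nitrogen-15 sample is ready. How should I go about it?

Follow amide peaks by HSQC as you add unlabelled TAR.

1. Heat and snap-cool the TAR, then dialyse both partners together in RNase-free 20 mM phosphate, pH 6.5, 100 to 150 mM NaCl.
2. Record 50 to 100 µM protein with 5% D2O at 25 °C. Transfer published assignments, checking ambiguities by nitrogen-edited NOESY.
3. Add roughly 1 mM TAR to 0.1, 0.25, 0.5, 1 and 2 equivalents. If it clouds or most peaks vanish, raise the salt or dilute.
4. Map intensity losses and shifts more than one standard deviation above the mean onto the structure.
5. Mutate exposed lysines and arginines in that patch singly to alanine.

Alongside TAR binding, check folding by HSQC, binding to the host protein INI1 (residues 183 to 304), and full-length tetramerization and strand transfer, since this surface has several jobs. INI1 and TAR need overlapping residues, so K264A/K266A and R269A/K273A impair both. Call a substitution RNA-selective only if INI1 binding stays near wild type, and be prepared to find none.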